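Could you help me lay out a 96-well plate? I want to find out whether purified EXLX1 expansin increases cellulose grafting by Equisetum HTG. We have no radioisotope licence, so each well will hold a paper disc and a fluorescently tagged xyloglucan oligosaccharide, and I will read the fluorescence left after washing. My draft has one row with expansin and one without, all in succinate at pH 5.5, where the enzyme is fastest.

Divide the plate into four blocks, at pH 4.5, 5.5, 6.0 and 6.8, and make your comparison within each block. Your draft puts every well where EXLX1 has no significant effect on HTG. Its stimulation is greatest at 4.5 and moderate from 6 to 6.8, and switching to fluorescence won't rescue a test run only at 5.5.

Give each block three wells with 0.013 mg/mL EXLX1, three with the same volume of its storage buffer, and blanks containing inactivated HTG. Your wells will be awkward to probe, so make larger mock mixtures in the same proportions and set the final pH in those. Use a short time course to find an enzyme dose and stopping time that keep product accumulating linearly in every block.

Seal the plate during incubation. After washing, bring all the discs into the same reading buffer, so that reaction pH cannot affect the dye's brightness. Subtract the blanks, and then, because a dim control can make a small gain look impressive, report both the added fluorescence and the fold change for each block.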